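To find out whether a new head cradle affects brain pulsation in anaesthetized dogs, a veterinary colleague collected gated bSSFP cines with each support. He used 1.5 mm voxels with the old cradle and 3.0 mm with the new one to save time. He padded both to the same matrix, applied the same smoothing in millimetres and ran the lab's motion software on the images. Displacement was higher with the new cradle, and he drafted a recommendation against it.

The extra motion appeared when voxel width doubled. Beyond roughly 1.8 mm, phase-based optical flow can read high despite matched matrix and smoothing. It derives movement from intensity, so mixing brain and fluid within voxels may create apparent motion instead of diluting it. He should withhold the recommendation and image both cradles at 1.5 mm. Dividing by two has no justification. The mechanism is unverified and the canine threshold uncertain, so he should also repeat both resolutions in one dog and one cradle, checking whether their difference exceeds rescan variation.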